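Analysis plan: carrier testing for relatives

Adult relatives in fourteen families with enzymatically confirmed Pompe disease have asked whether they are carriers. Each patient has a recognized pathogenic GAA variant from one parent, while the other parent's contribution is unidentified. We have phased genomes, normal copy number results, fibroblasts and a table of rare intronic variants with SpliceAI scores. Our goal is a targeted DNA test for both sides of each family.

A test aimed at the wrong variant could falsely reassure relatives, so we must first find the missing allele. SpliceAI will supply only one of three shortlists, because a harmful branchpoint change can score zero and escape even a lenient threshold.

The second shortlist will come from running BPHunter on every rare intronic variant on the unexplained haplotype. Substitutions or deletions qualify if they affect a branchpoint or the two bases before it on the transcribed strand and score at least 3 out of 10. Priority goes to deleted motifs, changes at the branchpoint or −2, and introns lacking another branchpoint.

The third will contain variants that introduce an acceptor dinucleotide, however weak, between the branchpoint and the usual acceptor.

Each shortlist will keep its own order and its own fibroblast assays, covering exon skipping and long intron retention. Published variants of both classes will serve as pipeline controls.

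We will offer a variant test only after clinical classification, since abnormal RNA alone is insufficient. A negative search will be reported as unresolved, because it cannot exclude other splice defects.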